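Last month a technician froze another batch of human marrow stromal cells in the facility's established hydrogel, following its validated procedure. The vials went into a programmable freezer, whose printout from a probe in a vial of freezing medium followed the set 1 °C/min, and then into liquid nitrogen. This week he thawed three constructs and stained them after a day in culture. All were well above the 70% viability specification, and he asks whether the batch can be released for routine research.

The usual approach is to accept the stated cooling rate and check viability the day after thawing. Its weakness appears when that rate is only a label on a passive container. Such containers can differ about threefold in cooling time, and cells cooled too quickly may look healthy at first, then secrete less, stop growing and die. In that situation, the curve must be logged and pilot constructs followed for about four days.

Here, the freezer actively controlled the cooling, and a probe recorded the intended rate inside a vial during this very run. The cells, gel and procedure are also established. There is no unknown cooling curve to investigate, so his routine check is appropriate, and release can proceed through the normal steps.

1. Match the printout to the batch number and file it with the record of transfer to liquid nitrogen.
2. Confirm from the worksheet that the three constructs were thawed as prescribed and given 24 hours in culture.
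3. Check that the images cover both the interior and the edges of each gel, using the facility's standard staining and counting settings.
4. Calculate viability for each construct as live cells divided by the sum of live and dead cells, multiplied by 100. Pool the fields within a construct so that each gel contributes one value.
5. Compare those values with the 70% specification, enter them in the batch record and sign the release.

Since all three constructs meet the specification, the batch can be released once this ordinary paperwork is complete. The record should describe the result as viability at 24 hours, which is what was measured. Nothing in his account calls for extra dummy runs or extended culture. Those would become necessary if the facility moved this product into a passive container.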